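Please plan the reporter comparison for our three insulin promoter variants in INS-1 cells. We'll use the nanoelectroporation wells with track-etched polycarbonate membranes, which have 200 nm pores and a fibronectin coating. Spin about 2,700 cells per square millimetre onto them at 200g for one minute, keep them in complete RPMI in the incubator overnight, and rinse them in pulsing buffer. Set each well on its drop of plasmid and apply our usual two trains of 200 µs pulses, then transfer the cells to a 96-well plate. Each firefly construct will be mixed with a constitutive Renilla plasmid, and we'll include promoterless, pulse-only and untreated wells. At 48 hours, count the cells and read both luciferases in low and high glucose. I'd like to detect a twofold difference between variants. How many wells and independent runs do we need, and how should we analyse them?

At 2,700 cells per square millimetre, each cell has about 370 µm², against a footprint of perhaps 100 to 150 µm². That gives me a subconfluent layer, so stacking should not keep many cells from the pores, and a night on fibronectin should provide good contact. A supercoiled plasmid is comparable in size to a 200 nm pore, but it is flexible and driven by the field. Promoter variants of similar length should pass alike, with Renilla correcting for differences in dose.

I don't know the membrane area, but even a well 2 mm across holds about 8,500 cells. If half survive transfer and a fifth of those express, I have over 800 expressing cells, probably enough for luciferase, and the promoterless wells will show the margin. Glucose could shift Renilla itself, but that should affect all variants equally when I compare them at the same concentration. Firefly turns over within hours, so an overnight glucose exposure is long enough to register.

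Variation between runs will therefore probably set the sample size. A twofold difference is one log2 unit. If the difference between two variants has a standard deviation of 0.5 across runs, which is my assumption, five runs give a standard error of 0.22 and roughly 90% power after allowing for three comparisons. Extra wells would help less than extra runs.

I'll keep the delivery protocol as it stands and do five runs from separate passages. Each will have three separately pulsed wells per variant per glucose level, plus duplicates of each control at each level, making 30 wells. Low and high glucose will cover the final 16 hours. I'll subtract pulse-only background, average the log2 firefly/Renilla ratios within each run, and fit variant, glucose and their interaction with run as a block, reporting Tukey-adjusted fold differences and confidence intervals.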